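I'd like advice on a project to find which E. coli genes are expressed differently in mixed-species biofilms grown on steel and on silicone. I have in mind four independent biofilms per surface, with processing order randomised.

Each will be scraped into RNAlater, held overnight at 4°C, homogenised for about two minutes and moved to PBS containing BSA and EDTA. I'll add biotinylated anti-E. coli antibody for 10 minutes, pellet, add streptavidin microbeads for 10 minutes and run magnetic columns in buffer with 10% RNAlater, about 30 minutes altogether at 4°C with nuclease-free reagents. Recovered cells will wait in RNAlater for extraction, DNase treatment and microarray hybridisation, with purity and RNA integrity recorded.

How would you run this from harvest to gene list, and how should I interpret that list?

The half hour of sorting outside full-strength RNAlater stands out, since E. coli transcripts can turn over in minutes. However, overnight RNAlater and 4°C largely halt transcription and decay, and both surfaces share the handling, so it is unlikely to create differences.

Run it as planned. Harvest at matched ages, keep homogenisation cold, confirm comparable purity and RNA integrity, and balance surfaces across array batches. Normalise, compare four against four in limma at a 5% false discovery rate, and confirm key hits by RT-qPCR.

The list describes average E. coli expression differences between steel and silicone biofilms, including responses to any changes in neighbouring species or biofilm structure.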